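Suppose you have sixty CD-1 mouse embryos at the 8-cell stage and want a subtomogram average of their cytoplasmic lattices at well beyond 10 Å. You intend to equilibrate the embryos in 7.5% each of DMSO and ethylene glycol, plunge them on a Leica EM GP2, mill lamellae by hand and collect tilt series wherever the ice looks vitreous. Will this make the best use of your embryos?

The resolution goal demands many particles from few embryos.

**1. Which preparation meets that demand?**

Use isolated blastomeres. They permit automated milling and give more lamellae per embryo and better contrast than whole embryos. They also vitrify reliably in 2.33% of each cryoprotectant, roughly a third of the planned dose.

**2. How are they prepared?**

Digest zona-free embryos in 0.5% trypsin with 1 mM EDTA at 37°C for up to 2 minutes. Wash in 4% BSA with 0.5 mM EDTA and separate with a 50 µm pipette. Incubate in KSOM with 1.75% of each cryoprotectant, then 2.33%, for 3 minutes apiece. Spread the cells on grids, blot for 6 seconds and plunge within about 10 minutes of starting dissociation.

**3. Would clean ice justify keeping 7.5% for these cells?**

No, because an ice check cannot reveal surplus cryoprotectant. The lower dose probably contributes to the clearer images, although hardware and milling could account for much of the improvement. Either way, dissociate, freeze at 2.33% each and mill automatically.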